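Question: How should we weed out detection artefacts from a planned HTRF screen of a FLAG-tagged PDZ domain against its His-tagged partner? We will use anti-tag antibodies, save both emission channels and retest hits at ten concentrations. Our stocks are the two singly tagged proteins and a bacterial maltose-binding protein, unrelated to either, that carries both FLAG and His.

Best answer: Coloured compounds worry most people, but your saved donor channel will let you look for optical interference. The obvious counter-screen is a single protein bearing both tags, which raises the question of whether a wanted compound could act on that protein too. When such a control is built from the target, real binders can lower its signal, possibly by changing how the tagged molecules associate, and get thrown out.

For that to be a concern, the control must contain one of the partners or a close relative. Your maltose-binding protein is neither. It shares the tags and antibodies with the screen, but offers none of the sites you want to hit.

Use it in the ordinary way. Titrate it to give about the primary assay's signal, keep the antibodies and buffer identical, and run your ten concentrations in both assays. Reject compounds that inhibit the two at comparable concentrations, and advance those that spare the control.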